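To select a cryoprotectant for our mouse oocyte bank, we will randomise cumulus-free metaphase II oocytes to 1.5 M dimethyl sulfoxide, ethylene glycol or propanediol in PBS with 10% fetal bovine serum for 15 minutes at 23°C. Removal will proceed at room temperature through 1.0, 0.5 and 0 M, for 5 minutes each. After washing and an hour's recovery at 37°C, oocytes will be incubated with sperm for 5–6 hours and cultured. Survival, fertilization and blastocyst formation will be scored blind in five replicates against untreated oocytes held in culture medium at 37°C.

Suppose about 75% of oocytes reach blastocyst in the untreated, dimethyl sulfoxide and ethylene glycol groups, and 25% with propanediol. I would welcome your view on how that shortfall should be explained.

The treated oocytes differ from the untreated ones in spending about 30 minutes at room temperature, so cooling is the first candidate to consider. It can disassemble the metaphase II spindle and impair later development. However, the dimethyl sulfoxide and ethylene glycol groups undergo the same cooling, buffer exposure and transfers, yet match the untreated 75%. For cooling to explain the result, it would have to eliminate two thirds of the expected blastocysts while both other agents gave complete protection. That is unlikely, particularly as mouse spindles generally reassemble during an hour at 37°C.

Osmotic injury is a second candidate. All three solutions have the same molarity and are removed in the same steps, and propanediol enters and leaves mouse oocytes at least as readily as the other two. It should therefore cause no greater shrinkage or swelling, let alone enough for a threefold difference in yield.

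This leaves an action of propanediol itself. At 1.5 M it can produce a prolonged rise in intracellular calcium, which can cause degeneration or parthenogenetic activation. Calcium also triggers cortical granule release, but fetuin in the serum opposes the resulting zona hardening, so a simple block to sperm entry should not be assumed. The planned scores will locate the loss: death before insemination indicates direct cytotoxicity, whereas intact oocytes that fertilize abnormally or arrest suggest activation or other sublethal injury. Since activated oocytes can cleave, an exposed group without sperm would distinguish activation from true fertilization.

The shortfall is best explained as genuine toxicity of propanediol under these exposure conditions, probably through degeneration and some premature activation, although the blastocyst figures alone do not establish the mechanism. Dimethyl sulfoxide and ethylene glycol are the candidates to take forward into freezing and thawing trials.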